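Things that measure alike are easily taken for whichever one we were seeking, and I would like you to know two examples.

In cells expressing the enzyme TTLL11, an antibody against glutamate chains detects an unidentified protein running between the two tubulins. Count it as tubulin, and mutants that barely modify tubulin look active on the blot.

In polyploid plants, primers can amplify a related locus of the expected length once both true copies carry insertions. Those plants are then scored as retaining an intact copy, however often the PCR is repeated.

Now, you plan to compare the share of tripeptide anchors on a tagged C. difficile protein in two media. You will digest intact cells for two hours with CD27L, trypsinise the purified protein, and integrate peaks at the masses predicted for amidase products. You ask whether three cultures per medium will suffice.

Your peak, like those bands, has another possible occupant. A tetrapeptide without L-Ala adds the same 372.164 Da as your tripeptide, so replication could give you a precise measurement of the wrong molecule. Better separation rescues the blot, but better mass resolution cannot rescue you.

For reasons still unknown, this digestion can yield stems beginning at D-Glu, making that lone alanine most likely C-terminal. Spend one pilot culture per medium on fragment spectra. Look for loss of Glu (129.043 Da) with alanine retained, and loss of terminal alanine (89.048 Da). Search also at 301.127 Da, where trimmed tripeptides fall. Then choose your replicate number using the correctly assigned peaks.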